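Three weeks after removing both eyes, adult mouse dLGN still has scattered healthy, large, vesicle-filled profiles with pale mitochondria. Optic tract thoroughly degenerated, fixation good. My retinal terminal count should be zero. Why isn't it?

Most likely those profiles aren't retinal. Large size and pale mitochondria are a useful first screen, but don't establish retinal origin even in normal dLGN, and become less reliable after deafferentation. With both eyes gone and the tract degenerated, healthy retinal survivors at three weeks are very unlikely.

My first bet is interneuron dendritic terminals, the F2 profiles. They can be as large as retinal boutons, contain vesicles, and have fairly light mitochondria. How often they look retinal varies between preparations, so check in your own tissue. Look for loosely scattered pleomorphic vesicles, symmetric output synapses, occasional ribosomes and synapses onto the profile itself.

Next come nonretinal excitatory terminals. Inputs from the superior colliculus can be fairly large and concentrate in the dorsolateral shell. Cortical and brainstem axons may also enlarge or occupy vacated sites. Suspect these if the vesicles are round and the contacts asymmetric. Your threshold for pale may have drifted too, with no true retinal terminals left for comparison, so judge mitochondria against those in neighbouring dendrites.

The quickest check is to follow about twenty profiles through serial sections, scoring vesicle shape, synapse symmetry and position in the nucleus. Count any that both make and receive synapses, or arise from a dendrite with presynaptic sites, as F2, whatever their mitochondria look like. If your tissue is glutaraldehyde fixed, add postembedding GABA immunogold. Positive profiles are inhibitory, while negative ones with asymmetric contacts point to another excitatory source. Then tighten your criteria and recount blind, with intact control images mixed in.

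If doubt remains, label retinal axons in the next cohort with intravitreal cholera toxin B a few days before enucleation, alongside intact labelled controls. VGLUT2 alone won't settle it, because collicular terminals also express it. Report any remaining profiles as retinal-like, per unit area and allowing for shrinkage. They give you a rough estimate of your false positive background.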